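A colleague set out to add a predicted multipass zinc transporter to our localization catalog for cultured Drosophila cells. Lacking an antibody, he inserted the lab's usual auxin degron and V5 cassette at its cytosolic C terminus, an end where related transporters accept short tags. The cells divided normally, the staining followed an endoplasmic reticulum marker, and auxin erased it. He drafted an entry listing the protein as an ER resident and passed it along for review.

The V5 being imaged is attached to a degron, which can hold up a multipass protein even at an end that accepts short tags. Auxin sensitivity establishes the signal's identity, and normal division may need very little correctly delivered protein. Neither establishes residence. Evidence for this effect is narrow, so he should test it by making an otherwise identical V5-only knock-in and comparing marker overlap in both untreated lines. The entry should follow the V5-only pattern. If that differs, or is also ER, he should confirm it with another tag position.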